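When prompt cases decide how long we wait, tardy ones get recorded as unable. Consider the cattle bacterium Campylobacter fetus, typed by whether its hydrogen sulfide darkens lead acetate paper. Some isolates make the gas but need five days to show it, so the routine three-day reading files them among the non-producers.

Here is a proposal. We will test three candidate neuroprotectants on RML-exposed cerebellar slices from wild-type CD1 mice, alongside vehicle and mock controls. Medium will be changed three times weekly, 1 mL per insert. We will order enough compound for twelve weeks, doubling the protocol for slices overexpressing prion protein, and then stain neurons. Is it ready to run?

Ask where twelve weeks came from. It was scaled from a prompt case, with no assurance that doubling covers the lag. Our infected controls are those late isolates: they would appear undamaged, leaving the compounds nothing to prevent.

So revise it. Wild-type slices take about as long as the mouse does, reaching peak prion load near day 77 and showing neuronal and synaptic loss from around day 140, on the limited evidence available. They can survive 168 days. Order for 72 mL of dosed medium per insert, plus overage, and compare groups on days 140 and 168, first confirming that vehicle-treated infected slices have fallen below the mocks.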